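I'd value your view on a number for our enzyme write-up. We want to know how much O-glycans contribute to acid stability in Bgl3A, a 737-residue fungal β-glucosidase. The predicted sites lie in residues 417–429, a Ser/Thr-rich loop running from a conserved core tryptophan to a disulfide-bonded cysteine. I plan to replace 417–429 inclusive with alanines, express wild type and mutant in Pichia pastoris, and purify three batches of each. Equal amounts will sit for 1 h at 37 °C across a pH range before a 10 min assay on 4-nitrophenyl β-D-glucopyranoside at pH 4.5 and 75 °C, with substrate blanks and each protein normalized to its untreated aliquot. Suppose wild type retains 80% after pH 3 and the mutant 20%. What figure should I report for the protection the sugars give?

The tempting calculation is 80% minus 20%, but it only measures protection by sugars if they are all the mutant has lost. By your description, the loop runs from a conserved core tryptophan to a disulfide-bonded cysteine, so replacing 417–429 inclusive removes both. That leaves a large cavity in the core, breaks a disulfide and frees the partner cysteine to mispair. Either substitution can cost a few kcal/mol, roughly, which is ample to explain your entire difference.

Your controls would not reveal this. A weakened protein can still be secreted and active, all three batches would share the defect, and normalizing to untreated aliquots hides any loss of starting activity. Acid-damaged mutant may also refold poorly before the 75 °C assay.

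A smaller concern is that the sites are only predicted. Pichia often mannosylates such loops, but you need mass spectrometry to establish occupancy.

I would report no figure for the sugars from this construct. You could say that replacing 417–429 lowered retained activity after pH 3 from 80% to 20%, a difference of 60 percentage points, of which the glycan share could be anything from none to most. To estimate that share, keep the tryptophan and cysteine, mutate only the Ser/Thr sites, confirm glycan loss, and compare specific activity and melting temperature. Because those substitutions also remove hydroxyl groups, compare wild type trimmed with a broad-specificity α-mannosidase against a mock-treated sample too, checking what remains attached and whether N-glycans were also trimmed.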